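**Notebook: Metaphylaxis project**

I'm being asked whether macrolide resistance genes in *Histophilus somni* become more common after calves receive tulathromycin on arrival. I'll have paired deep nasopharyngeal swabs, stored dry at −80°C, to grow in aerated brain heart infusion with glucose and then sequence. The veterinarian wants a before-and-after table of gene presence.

Shallow coverage could make a gene look absent, so my table depends on harvest time. Stopping at the 10 h 16S plateau would waste depth: in at least some positive swabs like these, *H. somni* DNA crests around 14 h, typically tripling coverage or better.

I'll check our stock by following four known positives and a negative individually, measuring *H. somni* copies per mL by qPCR at 0, 8, 10, 12, 14 and 16 h. Provided that reproduces the late rise, both sampling visits get a 14 h harvest.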